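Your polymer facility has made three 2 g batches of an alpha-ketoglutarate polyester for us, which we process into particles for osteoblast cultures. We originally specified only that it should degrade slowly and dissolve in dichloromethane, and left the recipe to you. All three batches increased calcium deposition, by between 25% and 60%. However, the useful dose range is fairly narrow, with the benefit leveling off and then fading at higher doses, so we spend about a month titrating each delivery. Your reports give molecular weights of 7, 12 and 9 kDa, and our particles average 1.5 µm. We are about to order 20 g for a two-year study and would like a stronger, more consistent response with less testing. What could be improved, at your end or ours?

The biggest gain is probably in our recipe. Slow degradation favors hydrophobic diols, which cells may tolerate poorly, so we should check which we used. Decanediol particles can suppress osteoblast differentiation, whereas octanediol particles promote it, though your fading could simply be overdosing.

1. We should make three small variants: equimolar 1,8-octanediol and metabolite (120 °C, vacuum, 36 hours), the same containing about 13% PEG (6 kDa) by weight, and an exploratory shorter diol version.
2. You would compare these with your best batch at four doses, measuring release, viability and calcium. Include free diol and metabolite to see whether either explains the fading, although engulfed particles may deliver more of both.
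3. Try sonicating to roughly 0.1 µm, which can strengthen the response at half the dose, then fix your emulsification settings.
4. We would supply the winner, or the current recipe if none wins, as one blended 20 g lot with agreed diol, molecular weight (within 15%), acid number and residuals.

Store dry aliquots at −20 °C. A three-dose check against reference particles should then replace full titration.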